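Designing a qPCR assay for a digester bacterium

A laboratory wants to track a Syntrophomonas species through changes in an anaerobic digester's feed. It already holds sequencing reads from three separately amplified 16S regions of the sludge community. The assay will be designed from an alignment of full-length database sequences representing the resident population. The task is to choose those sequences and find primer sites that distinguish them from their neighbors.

The assay depends on which references enter the alignment. Spurious entries can force needless degeneracy or hide useful primer sites.

A single reconstruction from all three regions may supply such entries. Mixture models explain read counts on the assumption that each reference contributes equally wherever it amplifies. Regional PCR bias and sequencing errors can therefore enlarge a species' candidate set, even while the community average improves.

Before aligning anything, perform four whole-community reconstructions under the same settings, one per region and one combined. From each, retain all groups classified as the target species. Apportion group frequencies equally to their members, and convert these to within-species proportions, p. The effective number of candidates is

A = exp(−Σ p ln p).

Tabulate all four values and draft the alignment from the run with the smallest A.

That choice is a heuristic whose accuracy is unproven. Before ordering primers, confirm that reads from the remaining regions support the candidates, and obtain a full-length Sanger sequence if an isolate exists. No reconstruction can recover a sequence absent from the database.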